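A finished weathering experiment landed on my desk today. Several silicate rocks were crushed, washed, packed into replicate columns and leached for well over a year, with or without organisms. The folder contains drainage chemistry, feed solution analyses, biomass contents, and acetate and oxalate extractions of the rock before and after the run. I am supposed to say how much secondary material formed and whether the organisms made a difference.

Most people would start by taking the unreacted yield away from the reacted yield, and that was my first thought too. But it assumes the primary rock contributes equally to both extracts. Crushing leaves cracks, fresh faces and attached dust that probably dissolve in either reagent. Washing does not eliminate this reactivity, whereas long leaching wears it down. My subtraction would really give new secondary material minus lost initial extractability. It could fall below zero while precipitates were forming, particularly in basalt. Using the final yields alone would err upward, since they still include primary material.

So here is my order of work.

First, I check that all solids were extracted the same way. Each pool in moles is (extract molarity − reagent blank molarity) × extract volume × column dry mass / subsample dry mass.

Second, I tabulate before and after values under the headings acetate-extractable and oxalate-extractable. I call the gap a net change in extractability.

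Third, and most important, I test the organisms against the organism-free columns of the same rock, leached for the same time. I take the difference in mean final pools, with uncertainty from the replicates. This is a relative effect only.

Fourth, I sum concentration times volume over the drainage collections, deduct feed inputs and add biomass uptake. That is minimum release, and it stays separate. Extractable pools can be many times larger, so a modest background decline could wipe out real dissolution if I combined them.

Fifth, I plot drainage chemistry against time. An early pulse would fit the crushing explanation, though that explanation remains an inference.

Last, I compare extract element ratios with the primary minerals and any glass, and request surface images. Supersaturated drainage would not establish precipitation. Without independent support, I will write that secondary formation is unresolved and that the final pools are ceilings on the secondary material these reagents recover.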